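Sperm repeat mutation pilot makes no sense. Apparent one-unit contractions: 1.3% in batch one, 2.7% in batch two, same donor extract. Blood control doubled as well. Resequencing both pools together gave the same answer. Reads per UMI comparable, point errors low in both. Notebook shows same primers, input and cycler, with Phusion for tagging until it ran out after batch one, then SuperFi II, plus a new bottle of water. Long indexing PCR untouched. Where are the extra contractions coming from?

Most likely they are made during tagging by SuperFi II, which can give about twice the stutter of Phusion Hot Start II even though both proofread and carry a DNA-binding domain. A repeat that slips while the UMI is being attached passes the contraction to its whole family, so consensus accepts it as real. That is why a few tagging cycles can matter more than the long indexing PCR. Low point errors don't clear the enzyme, because substitution fidelity and slippage are separate properties. The blood doubling points to a preparation artefact, and your joint resequencing rules out the run.

I'd consider these causes, in order:

- The new enzyme and buffer probably slip more on your repeat, though the gap may vary with repeat, conditions and lot. Return to the same Phusion product and buffer, noting whether it was HF or GC.
- The inherited conditions may not suit SuperFi II, whose buffer is designed for annealing at 60 °C. If you must keep it, retest annealing and extension, use as few tagging cycles as possible and remeasure the background, which may stay higher.
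- Leftover tagging primers may be putting fresh UMIs on slipped copies during indexing. Comparable family sizes make this less likely, but check UMI counts against input molecules and tighten the cleanup if they are inflated.

The water is very unlikely to matter. To settle it, tag the same sperm and blood extracts with both enzymes side by side in triplicate, using the new water throughout, then index and sequence together. Aim for about 5,000 families per replicate. If the rates follow the enzyme, fix the lower-stutter product for the study and buy enough of one lot. If both come out high, try fresh primer aliquots and water, and review the cleanup.

Don't treat 1.3% as the true mutation rate either, since much of it may also be slippage. Keep the batches separate and measure sperm against matched blood within each one. A cloned repeat of similar length, not previously PCR amplified, gives a useful estimate of technical background. If that background swamps the sperm excess, move to duplex tagging, which requires both original strands to agree.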